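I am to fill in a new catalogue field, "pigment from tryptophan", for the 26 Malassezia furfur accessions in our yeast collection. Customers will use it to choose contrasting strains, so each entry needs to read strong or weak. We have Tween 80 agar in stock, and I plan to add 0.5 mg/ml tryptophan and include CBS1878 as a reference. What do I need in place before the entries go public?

I should base these records on peptone-free modified Dixon (mDixon) agar. Per litre, that takes 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. I'll use 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C, scoring colonies and agar on days 4 and 8 against each accession's tryptophan-free plate.

Our stock agar could put false weak entries in the catalogue. CBS14141 looks weak on it at up to 0.5 mg/ml tryptophan, yet browns dose-dependently on peptone-free mDixon or minimal agar. CBS1878 browns on all three, so my reference would give no warning.

Is the switch sure to work? I can rely on it to reveal the browning of a strain like CBS14141, though it isn't guaranteed to expose every producer. Nor does a pale plate prove low indole output, since many indoles are colourless. I'll therefore record browning with the medium and dose beside it, and enter "unclassified" for any pale accession seen only on Tween 80 agar.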